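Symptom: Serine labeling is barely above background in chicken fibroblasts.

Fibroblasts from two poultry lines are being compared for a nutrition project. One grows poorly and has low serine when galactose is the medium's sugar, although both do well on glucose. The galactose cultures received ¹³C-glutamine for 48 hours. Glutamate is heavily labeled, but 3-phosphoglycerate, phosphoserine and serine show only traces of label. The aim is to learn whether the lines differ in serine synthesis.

Likely cause: Too little glutamine carbon reaches 3-phosphoglycerate (3-PG) to support a comparison. Longer incubation is unlikely to help.

Remedy: Keep galactose for growth and use glucose for the measurement. A short exposure labels the precursor well and can leave the established defect intact.

1. Let the phenotype develop in unlabeled galactose, usually for three days.
2. Without removing any medium, spike in concentrated [U-¹³C₆]glucose at the lowest dose that labeled 3-PG well in a pilot.
3. Extract at least three wells per line at 10 minutes and another three at 30.
4. For each metabolite, express M+3 as a fraction of M+0 through M+3, corrected for natural abundance.

Interpretation: Strong, comparable 3-PG labeling with reduced phosphoserine and serine labeling suggests a downstream block. If precursor labeling is unequal, dividing by the 3-PG fraction roughly compensates.

Caution: Do not assume this transfers to avian cells. Check that unspiked cultures show excess 3-PG and depleted products. The pulse can miss quickly reversible defects and does not identify serine's normal carbon source.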